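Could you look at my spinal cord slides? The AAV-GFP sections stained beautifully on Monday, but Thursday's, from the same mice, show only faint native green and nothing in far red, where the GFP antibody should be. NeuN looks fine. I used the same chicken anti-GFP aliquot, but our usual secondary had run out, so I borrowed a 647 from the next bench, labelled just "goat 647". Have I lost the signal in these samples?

Almost certainly not. The borrowed secondary is the likely culprit, since "goat 647" could mean goat anti-rabbit, goat anti-mouse or even anti-goat, none of which will detect a chicken primary. Faint native GFP is normal after fixation and shows that the protein is still there.

1. Check the original vial or ask its owner. You need anti-chicken IgY, sometimes labelled anti-chicken IgG.
2. If it was wrong, restain Thursday's sections, as the primary should still be bound. Soak off the coverslips in PBS, wash three times for 10 minutes, reblock and apply anti-chicken 647 at 1:500 for two hours at room temperature. If the borrowed one was anti-goat, use a donkey secondary and donkey serum.
3. If it really was anti-chicken, image a Monday slide with the same settings. If that far red is blank too, check the laser and filters, and use the camera because 647 is barely visible by eye. If it is bright, suspect a degraded secondary or a missed primary, and repeat both steps with fresh secondary.

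Try one section first, alongside a spare stained from scratch. If only the spare works, repeat the overnight primary on the rest. Should hardened mountant make the coverslips difficult to lift, cutting or staining fresh sections from the same mice will be easier.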